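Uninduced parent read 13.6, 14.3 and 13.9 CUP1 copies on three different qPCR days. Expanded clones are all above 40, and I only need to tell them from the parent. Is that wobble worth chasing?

No, that's very good agreement. Your readings average 13.9 and span about 5%, equivalent to less than a tenth of a cycle and well within normal qPCR variation. A clone at 40 copies is nearly three times the parent, or about one and a half cycles away, so you won't confuse them.

Keep the same parent DNA on every plate, use the same single-copy reference gene, and call anything above about twice the parent expanded. I'd only troubleshoot if the parent shifted by more than roughly 20% or technical replicates differed by more than about 0.3 cycles. Go ahead and pick your clones.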